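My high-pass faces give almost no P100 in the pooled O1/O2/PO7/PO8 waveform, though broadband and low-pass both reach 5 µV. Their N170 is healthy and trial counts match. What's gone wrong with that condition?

Your pooling may be cancelling it. Small, central high-pass faces can turn O1, O2 and Oz negative while PO7 and PO8 stay positive, probably because fine detail evokes an overlapping early negativity. A healthy N170 with matched trial counts argues against a trigger or data quality problem.

This doesn't happen in every setup, so first plot the four electrodes separately for each condition, along with Oz and scalp maps from 60 to 160 ms. A collapsed average can hide the reversal. If O1 and O2 reverse and PO7 and PO8 stay positive, measure all conditions at PO7 and PO8. The high-pass peak may be earlier or later, and smaller or larger, so look at individual participants and use one window covering every condition's P100, past 140 ms if needed but before the N170.

The P100 is also very sensitive to contrast, and high-pass filtering removes most of a face's contrast energy, which lies at low spatial frequencies. Compare the RMS contrast and mean luminance of the three image sets as displayed. If the P100 is weak at every site and the high-pass set is much lower in contrast, that is your likeliest explanation. Also check that the cutoff is sensible in cycles per degree at your viewing distance, and that the software isn't blurring the images by rescaling them.

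For the present data, report your planned analysis with mean amplitude, noting any reversal, and label any new electrodes or windows as exploratory. Avoid peak latency where there is no clear peak, and avoid measuring the N170 from the P100 peak.

Next time, equate luminance and RMS contrast after filtering, for example with the SHINE toolbox, and watch for clipping. If the P100 stays small at PO7 and PO8, you can reasonably attribute that to spatial frequency.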